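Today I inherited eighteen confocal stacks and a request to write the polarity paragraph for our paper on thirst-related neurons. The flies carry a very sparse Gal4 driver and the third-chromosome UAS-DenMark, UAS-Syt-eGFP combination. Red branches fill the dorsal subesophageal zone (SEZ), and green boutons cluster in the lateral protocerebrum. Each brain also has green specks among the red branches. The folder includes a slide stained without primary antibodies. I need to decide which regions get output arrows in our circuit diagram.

I am tempted to draw two arrows, but the SEZ arrow would rest entirely on a reporter that can stain that region aberrantly. The staining has appeared with unrelated drivers, which suggests that it does not need Gal4. Our sparse driver is therefore no safeguard, and eighteen matching brains could be showing one artifact eighteen times. The slide without primary antibodies cannot reveal unwanted GFP expression.

The evidence is only one laboratory's qualitative observation, with no established cause or size, so I need to find out what our stock does.

1. I will cross that very stock to w1118 flies without Gal4, then stain and image the progeny alongside fresh experimental brains with identical settings. This matters most, so I will set it up today.
2. I will inspect our images of unrelated drivers crossed to this stock, treating any recurring SEZ pattern as suspected background.
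3. I will map our neurons separately with a membrane marker, preferably in single-cell clones. I will check whether the specks follow their branches in single sections, because projections can overlay unrelated fibers.
4. I will count only specks on those branches that are absent from, or clearly brighter than, the same location in controls. Variation among control brains will set the threshold, and the protocerebrum gets the same test.
5. If the answer stays ambiguous, I will use tagged Bruchpilot-short with its own driverless control.

I should not simply mask the SEZ, since real terminals can sit amid background. If the controls are blank there, the concern goes away. If they reproduce the pattern, I will label it as background in the legend, leaving local output unproven rather than excluded.

Meanwhile, the diagram gets one output arrow. My draft will say: "Marker distribution suggests SEZ input and lateral protocerebral output. We also saw Syt-eGFP puncta in the SEZ but did not interpret them as output, because this reporter can stain that region aberrantly."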